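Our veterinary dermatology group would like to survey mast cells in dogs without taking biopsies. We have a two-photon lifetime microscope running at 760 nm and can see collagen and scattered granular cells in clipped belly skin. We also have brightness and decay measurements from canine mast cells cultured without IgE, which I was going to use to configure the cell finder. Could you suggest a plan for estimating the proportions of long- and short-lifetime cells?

Configure the finder from living dog skin. In humans, long-lifetime mast cells are the brighter group in unsensitized culture, yet in the dermis they are 2.5 to 3 times dimmer than short-lifetime cells. Culture-based settings can therefore lose them selectively. The cause is unknown, and neither the direction nor the ratio can be assumed for dogs, so you need your own calibration.

Begin with a pilot at a fixed, safe power. Select candidates by size, shape and granularity, deliberately including faint cells in collagen gaps. Fit two exponentials, calculate τm = (a1τ1 + a2τ2)/(a1 + a2) from the amplitudes and lifetimes, and see where your distribution divides. Compare the groups' binned counts at matched depths and in similarly pigmented skin.

Let whichever group is dimmer determine both the threshold and the exposure, which is pilot time × required photons / that group's pilot photons. Revisit several fields with longer exposure and a lower threshold to check that the proportions hold. Report these as lifetime groups of presumed mast cells, since other cell types can overlap.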